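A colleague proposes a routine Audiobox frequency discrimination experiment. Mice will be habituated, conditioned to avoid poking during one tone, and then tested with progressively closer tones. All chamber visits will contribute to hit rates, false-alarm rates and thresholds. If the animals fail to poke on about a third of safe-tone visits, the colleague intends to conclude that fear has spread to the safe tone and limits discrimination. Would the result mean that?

That rate alone would not show spreading fear. In young, non-deprived C57BL/6JOlaHsd females, roughly a third of safe visits are already pokeless before punishment starts. Most are very brief, and many probably involve no attempt to drink. Scoring them as false alarms gives lower d′ and higher thresholds than excluding brief visits. Other mice need checking for the same pattern.

The plan should add a habituation duration plot. Given a sharp brief pokeless peak, set one cutoff at that peak before calculating d′, exclude all visits no longer than it regardless of tone or response, and examine neighbouring values.

Filtering alone could also mislead, since some quick exits are probably avoidance. Compare each animal's brief pokeless share during habituation with its share for each tone at every difficulty. An excess on the punished tone suggests that real hits are being removed. A rise on the safe tone suggests that filtering would erase the very generalisation being proposed.

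I recommend reporting both analyses with per-tone exclusion shares, and claiming generalisation only if safe-tone withholding rises above baseline.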